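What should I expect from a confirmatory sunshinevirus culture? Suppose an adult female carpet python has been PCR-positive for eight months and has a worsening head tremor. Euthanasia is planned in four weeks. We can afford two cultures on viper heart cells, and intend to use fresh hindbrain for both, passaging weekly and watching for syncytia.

Best answer: You are choosing a specimen for its damage, while your test needs something alive in it. Injury accumulates over an illness, and can remain where little infectious agent is present.

Here the tremor points to hindbrain lesions, which may be partly immune-mediated, though that explanation is untested. Expect two negative cultures, and a temptation to doubt a correct diagnosis.

The evidence is limited, but in carpet pythons infected for months, brain shows lesions most consistently and yet fails in culture. Oral-cloacal swabs yield virus, and liver and kidney often do. Use your four weeks to swab weekly into buffered saline, freezing a portion each time. Take the swab with the highest qPCR load, vortex, clarify, filter at 0.45 µm, and culture with antibacterial and antifungal agents. Give the second culture to pooled liver and kidney from necropsy.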